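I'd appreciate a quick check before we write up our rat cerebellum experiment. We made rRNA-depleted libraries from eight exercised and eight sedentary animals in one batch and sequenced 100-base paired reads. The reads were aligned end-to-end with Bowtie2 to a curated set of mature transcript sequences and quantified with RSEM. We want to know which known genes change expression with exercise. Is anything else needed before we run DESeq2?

You can go ahead. Depleted brain libraries do need extra screening when STAR or HISAT2 aligns them to a genome, because those programs can split reads between nearby repeats and create convincing false introns. Your reads were aligned with Bowtie2 to mature transcripts, so no introns were inferred and there are no discovered junctions to screen. Import the RSEM gene estimates with tximport, check library quality and sample clustering, and fit exercise as the factor in DESeq2. Report fold changes with adjusted p-values as usual.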